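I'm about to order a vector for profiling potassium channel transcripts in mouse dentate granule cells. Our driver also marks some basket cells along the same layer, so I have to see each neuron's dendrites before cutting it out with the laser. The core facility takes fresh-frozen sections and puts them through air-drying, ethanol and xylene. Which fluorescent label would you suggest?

The usual first choice is cytosolic or farnesylated GFP, but both disappear during that processing, however good they look fixed. Order Cre-dependent ChR2-YFP or eNpHR3.0-YFP, with no 2A or IRES before the YFP. Attached directly to a multipass transmembrane protein, the fluorophore still outlines somata and dendrites after xylene. Label sparsely and check an unfixed slide yourself, as the evidence is qualitative. If a later project needs only somata, first pilot any existing tdTomato or EGFP reporter, embedding tissue fresh and keeping sections frozen until rapid dehydration.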